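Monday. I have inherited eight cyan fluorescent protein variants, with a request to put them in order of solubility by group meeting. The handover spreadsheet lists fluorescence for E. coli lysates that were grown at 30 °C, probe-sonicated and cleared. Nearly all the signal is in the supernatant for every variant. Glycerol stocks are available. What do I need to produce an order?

I can't treat that spreadsheet as an eight-way tie. Clumped protein can still fluoresce, and the probe may have scattered it finely enough to survive the spin. I'll relabel those entries "extractable by sonication, solubility undetermined."

What I need is the share that a mild detergent releases without sonication. I'll regrow everything together in triplicate, adding mEGFP and empty vector. Each weighed pellet gets B-PER at 4 mL per gram and 15 minutes of gentle rocking at room temperature. After keeping an aliquot of whole lysate, I'll spin for 10 minutes at over 20,000 × g and bring the pellet to the supernatant's volume in B-PER.

My score will be supernatant signal over the sum of both fractions, using blanked, linear readings. Gaps smaller than the replicate scatter count as ties. Intact cells would also leave a glowing pellet, so mEGFP must extract well first. A gel will reveal any dark, misfolded material.

Not every lab sees this effect, so I'll sonicate half of three cultures and check it on our variants.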